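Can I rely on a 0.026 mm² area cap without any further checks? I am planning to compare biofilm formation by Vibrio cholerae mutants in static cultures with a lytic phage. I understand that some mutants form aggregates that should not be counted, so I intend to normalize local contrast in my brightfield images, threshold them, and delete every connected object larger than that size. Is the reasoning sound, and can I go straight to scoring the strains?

Yes, the reasoning is sound, but you need to check the number on your own setup.

The aggregation is real. Cells that cannot make the matrix polysaccharide VPS do it, as do norspermidine-signaling mutants with their matrix genes intact. Wild type does not, even though it lyses. This is established for at least one phage at a very low starting dose, in 96-well cultures at 25 °C. And yes, any aggregates admitted by a plain threshold would be wrongly credited as VPS-dependent biofilm. Nobody can yet say for certain that this hides a defect.

Your recipe is workable, though not known to beat the alternatives. The 0.026 mm² figure comes from one particular setup. On yours it might pass aggregates, remove real biofilms, or be unnecessary. Here is how to find out.

1. Grow a VPS-null strain such as ∆vpsL with your phage, next to infected wild type. This matters most, because whatever the null forms is what you want excluded.

2. Image a few wells of each for the whole run.

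3. Score them both capped and uncapped, and look at the masks.

4. If the uncapped null is already near zero compared with wild type, drop the cap.

5. If it has an appreciable score, choose a cutoff between its aggregates and the wild-type biofilms, and use it for all wells in the comparison.

6. If no cutoff separates them, switch to labeling the matrix.

7. Confirm your eventual ranking without segmentation, for example with a matrix-gene luciferase reporter, remembering that this measures promoter activity and not deposited matrix.

Repeat the control for another phage, dose or species, using that species' own matrix-null strain. Some other Vibrios respond to lysate with millimeter-scale communities that this cap would throw away.

Run the small pilot now, and score your mutants when the infected null reads about zero and wild-type biofilm survives the processing.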